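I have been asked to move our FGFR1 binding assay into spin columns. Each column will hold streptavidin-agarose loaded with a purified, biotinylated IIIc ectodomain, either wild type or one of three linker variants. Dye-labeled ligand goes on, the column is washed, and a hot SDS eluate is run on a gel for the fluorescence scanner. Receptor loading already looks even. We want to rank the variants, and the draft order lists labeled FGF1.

The scanner will count all the ligand that hot SDS releases, wherever it was bound. My columns still contain streptavidin-agarose, which can retain FGF1 strongly without any receptor. A large shared background would squeeze all my variant-to-wild-type ratios toward one. I'll change the order to FGF2, despite its being more basic, because charge is a poor predictor here.

I need a fifth column with the same bed volume and no ectodomain. All five get 5 µg FGF2, capped, for an hour at 4°C. Then I'll spin through buffer containing 0.3% Nonidet P-40, rinse with PBS and elute. Each score will be ligand fluorescence minus that from the fifth column, divided by the amount of captured receptor.

This recipe has only narrow support, and both the dye and the column format could alter background. I'll therefore run wild type against the blank first and proceed only if the blank is much dimmer. Tied variants will need lower doses to exclude saturation. If we later require FGF1, I'll screen supports and blockers with ligand alone.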